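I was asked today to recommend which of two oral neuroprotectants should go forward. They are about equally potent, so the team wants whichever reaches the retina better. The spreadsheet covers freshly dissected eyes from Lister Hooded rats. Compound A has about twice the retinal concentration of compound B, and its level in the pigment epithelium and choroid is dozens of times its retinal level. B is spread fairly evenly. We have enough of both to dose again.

I can't rank these yet. Fresh retina drags pigment along, and about 1% of such drug-rich tissue could explain A's lead. I'll repeat the collection, drawing ocular fluids before enucleation, then fixing each eye in 10% neutral buffered formalin for 90 minutes at room temperature so the retina lifts cleanly. Washout should be small in pigmented eyes, but the evidence is slim, so I'll compare whole posterior segments from fixed and fresh partner eyes for both compounds. Once histology confirms the separation, I'll rank them on the new values.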